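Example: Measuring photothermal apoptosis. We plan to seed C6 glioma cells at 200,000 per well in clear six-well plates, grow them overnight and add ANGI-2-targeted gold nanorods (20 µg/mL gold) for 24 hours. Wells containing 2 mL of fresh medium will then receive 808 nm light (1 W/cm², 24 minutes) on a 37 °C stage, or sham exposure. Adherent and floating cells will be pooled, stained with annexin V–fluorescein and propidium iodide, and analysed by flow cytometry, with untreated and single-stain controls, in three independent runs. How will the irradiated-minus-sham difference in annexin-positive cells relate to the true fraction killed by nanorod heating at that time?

Your subtraction removes nanorod toxicity and handling damage, but not any effect of the light alone, so that is the first thing to size up. Cells and clear plastic absorb very little at 808 nm, and water absorbs roughly 2% per centimetre. Your 2 mL forms a layer about 2 mm deep, which takes up only around 4 mW/cm². With heat escaping to the stage and air, I would estimate a rise of a degree or two, whereas substantial killing in 24 minutes needs roughly 43–45 °C or more. Direct laser damage is therefore unlikely to contribute much, and an irradiated well without rods would confirm that.

Cells could also die without being counted. Pooling the floating cells closes the main route of loss, and heat-necrotic cells still stain because annexin reaches phosphatidylserine through their broken membranes. Only cells that disintegrate or fall outside your scatter gate disappear. That would matter with severe ablation, but is unlikely to be extensive when the medium has been replaced and only cell-associated gold supplies the heat. Keep the gate wide enough to include shrunken cells.

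Beam coverage affects what the percentage refers to. A well is about 9.6 cm², so illuminating all of it takes nearly 10 W. With a smaller spot you will still measure the fraction killed in the whole well, but killing within the spot could be much higher.

I would expect the difference to be a reasonable estimate of the fraction of the well's cells killed or dying from nanorod heating at harvest. Count annexin-positive cells with and without propidium iodide, and divide the difference by the sham's viable fraction, since 5% background death makes the raw difference about 5% too small in relative terms. Describe the result as cell death at that time, because it includes necrosis and excludes apoptosis that develops later.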